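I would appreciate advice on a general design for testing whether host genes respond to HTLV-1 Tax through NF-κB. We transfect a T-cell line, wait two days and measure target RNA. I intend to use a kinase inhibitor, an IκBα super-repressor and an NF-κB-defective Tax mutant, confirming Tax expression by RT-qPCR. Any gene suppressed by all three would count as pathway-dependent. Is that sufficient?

Your only measure of Tax is its RNA, which can stay level while the protein disappears. Tax relies partly on NF-κB activity for its stability in T cells, even when expressed from a promoter that ignores NF-κB. All three arms could therefore suppress a gene by depriving it of Tax. The evidence comes from a few cell lines and is inconsistent between labs, so establish whether it happens in yours.

Split every harvest between RNA and a Tax immunoblot read within its linear range. Should Tax drop, add untreated cultures receiving progressively less wild-type plasmid, with filler DNA keeping the total equal. Their target induction, plotted against Tax protein, is your reference curve.

For each arm, the surviving share of induction is (measured fold change − 1)/(reference fold change at that protein level − 1). A share near one is compatible with Tax depletion alone, and a much smaller share argues for a further NF-κB requirement. You cannot tell if the reference is barely above baseline.

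Finally, sample shortly after adding inhibitor to see whether nascent target RNA declines before Tax does.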